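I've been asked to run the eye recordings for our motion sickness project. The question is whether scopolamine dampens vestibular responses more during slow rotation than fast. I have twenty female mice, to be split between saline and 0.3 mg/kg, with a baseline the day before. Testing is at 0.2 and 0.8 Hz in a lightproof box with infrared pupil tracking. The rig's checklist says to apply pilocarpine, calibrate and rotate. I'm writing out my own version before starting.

Pupil size is a tug of war between a muscarinic sphincter and an adrenergic dilator, and my tracker needs the sphincter to win. The checklist relies on pilocarpine for that. Scopolamine, however, will reach the iris within minutes and block its muscarinic receptors for the whole session. I could lose the traces from exactly the mice I care about.

Would more pilocarpine do, or carbachol? Both would be competing with the antagonist while adding systemic risk. It makes more sense to slacken the other side as well. Brimonidine lowers noradrenaline release through alpha-2 receptors and comes as brimonidine 0.2%/timolol 0.5% drops. That gives me this plan.

1. I'll put both that and pilocarpine on the recorded eye of all twenty mice, baseline day included. Reserving the extra drop for the drug group would change two things at once.
2. I'll rehearse with scopolamine-treated animals in the closed box. I know of no comparative pupil measurements, and the schedule is only a starting guess.
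3. At injection I'll apply 1–2 μL of brimonidine/timolol and wick. Five minutes on, I'll apply about as much 1–2% pilocarpine and wick again. Rotation begins roughly 15 minutes after that.
4. I'll adopt the smallest dose that lasts the session and be done within 90 minutes of injecting. Both groups follow one clock, because gain can slip a little on retesting.
5. I'll note pupil diameters and adjust the calibration accordingly.
6. I'll keep checking temperature and alertness, given that brimonidine can sedate and timolol can slow the heart. Comparing the combination with plain pilocarpine in saline animals should show whether the drops cost any gain.
7. I'll divide eye amplitude by table amplitude at each frequency. If treated mice come out around half of control, that may well be real, so I'll judge tracking from the footage.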